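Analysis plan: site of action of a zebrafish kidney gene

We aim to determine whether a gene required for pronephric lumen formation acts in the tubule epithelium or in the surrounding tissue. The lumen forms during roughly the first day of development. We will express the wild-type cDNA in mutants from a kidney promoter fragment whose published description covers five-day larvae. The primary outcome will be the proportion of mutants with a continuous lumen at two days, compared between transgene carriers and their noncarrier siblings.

We will establish where the promoter is active during lumen formation before assigning any rescue to the tubule. Its pattern at five days does not exclude earlier activity in somites or other neighbors, which could supply the gene product when it matters. In C. elegans, for example, existing reporters for the excretory cell promoters pgp-12 and glt-3 are also expressed in other embryonic tissues, conceivably as a consequence of transgene context, and the 785 bp T28H11.8 promoter offers a cleaner choice. Our own fragment will be judged by direct observation.

1. The rescue construct will coexpress a fluorescent reporter, so that we assess the exact fragment at the insertion site and copy number used for rescue.
2. We will image whole embryos from gastrulation through scoring, covering the entire period in which the gene could affect the outcome. Exposures will be long enough to reveal dim cells, with noncarriers defining background.
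3. Before scoring lumens, we will classify each line as restricted to the tubule or expressed more widely. Transient expression elsewhere will count as wider expression. Single-copy lines will undergo the same check.
4. If expression is wider, we will first seek a cleaner promoter and verify it in the same way. Failing that, we will make mosaics by transplantation and ask whether the defect follows the genotype of the tubule cells.
5. Any driver used to test rescue from a neighboring tissue will have to meet the same standard.
6. Lumen continuity will be scored blind to genotype and reported separately for each line, so that widely expressed lines are never pooled with restricted ones.

Rescue by a widely expressed line will be reported as consistent with action in the tubule. We will conclude that the gene acts autonomously there only if a verified line rescues or the mosaics place the requirement in that epithelium.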